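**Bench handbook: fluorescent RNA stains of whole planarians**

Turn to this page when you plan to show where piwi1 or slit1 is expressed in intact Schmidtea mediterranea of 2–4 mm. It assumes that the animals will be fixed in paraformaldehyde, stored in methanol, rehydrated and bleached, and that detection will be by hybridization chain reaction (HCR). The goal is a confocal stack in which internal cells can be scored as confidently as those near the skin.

1. Give bleached animals 30 minutes at 37°C in DEEP-Clear S1, a depigmentation solution, and skip proteinase K. In these worms S1 yields markedly brighter, more even deep labeling than digestion, and digesting as well gains nothing.
2. Rinse in SSCT (5× saline-sodium citrate, 0.1% Triton X-100). At 37°C, prehybridize for 30 minutes and apply 10 nM probes for two hours. An overnight incubation is not noticeably better.
3. Move to about 23°C for four 30-minute changes of HCR wash buffer. This gives roughly three times the signal of the customary 37°C wash, although the reason is unsettled.
4. Rinse in SSCT, equilibrate in amplification buffer, and leave overnight at room temperature with each hairpin at 60 nM to build the fluorescent signal.
5. Clear unused hairpins with more than an hour of SSCT. Post-fix in 4% paraformaldehyde, quench in 0.125 M glycine (ten minutes each), and wash.
6. Keep Scale S4 away from these samples, because it erases their HCR signal. Mount in 80% glycerol or Fluoromount-G.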